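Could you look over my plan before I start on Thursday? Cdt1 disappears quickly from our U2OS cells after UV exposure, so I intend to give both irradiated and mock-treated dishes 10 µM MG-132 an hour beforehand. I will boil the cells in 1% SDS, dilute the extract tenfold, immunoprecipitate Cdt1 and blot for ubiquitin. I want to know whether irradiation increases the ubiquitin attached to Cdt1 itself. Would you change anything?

Adding MG-132 to every dish is standard, and its flaw arises in searches for binding partners: limited evidence suggests it can weaken an association despite good bait recovery. You, however, are measuring covalently attached ubiquitin after deliberately breaking complexes apart. The inhibitor preserves exactly the molecules you need, so keep it in both arms. Add fresh N-ethylmaleimide at lysis to block deubiquitinases, include a control IgG, and blot the precipitates for both ubiquitin and Cdt1. Compare the high-molecular-weight smears relative to recovered Cdt1. Go ahead on Thursday.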